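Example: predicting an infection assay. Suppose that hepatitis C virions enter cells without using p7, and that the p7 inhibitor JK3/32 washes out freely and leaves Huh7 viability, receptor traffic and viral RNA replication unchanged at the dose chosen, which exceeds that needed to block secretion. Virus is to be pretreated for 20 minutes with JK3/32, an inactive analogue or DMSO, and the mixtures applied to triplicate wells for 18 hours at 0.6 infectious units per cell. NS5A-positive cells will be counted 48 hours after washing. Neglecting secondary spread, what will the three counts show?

A virion in this experiment first spends 20 minutes with JK3/32, the analogue or DMSO. Even if the inhibitor binds p7, the particle does not need that channel for entry. It reaches the well, attaches, is internalised and fuses with an endosome as usual. Any spontaneous loss of infectivity during the wait is shared by all three mixtures.

The cell, meanwhile, is exposed to the compound for 18 hours, which raises the possibility that a high dose impairs clathrin-mediated endocytosis. To lower the count, this would have to slow uptake enough that an appreciable share of virions failed to enter during that long window. Receptor traffic and viability are stipulated to be unchanged at this dose, however, and HCV enters by that traffic, so there is no basis for expecting such a loss.

Once inside, the genome is translated and replicated normally, and NS5A accumulates. Cells infected early may begin assembling progeny towards the end of the exposure, and JK3/32 will block their release. That could give the controls a head start in a second round of infection, but secondary spread is excluded here, and a cell does not need to secrete virus to stain for NS5A. After washing, the inhibitor leaves, and every infected cell has another 48 hours to build up antigen. Infected cells may divide during that time, but they should do so equally in all groups.

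The three counts should therefore be essentially the same. At 0.6 infectious units per cell, the Poisson expectation is 1 − e^(−0.6), or roughly 45% NS5A-positive cells, assuming the titre applies to these conditions. This is well below saturation, so the agreement would reflect unchanged entry and replication, even though the dose is sufficient to block secretion.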